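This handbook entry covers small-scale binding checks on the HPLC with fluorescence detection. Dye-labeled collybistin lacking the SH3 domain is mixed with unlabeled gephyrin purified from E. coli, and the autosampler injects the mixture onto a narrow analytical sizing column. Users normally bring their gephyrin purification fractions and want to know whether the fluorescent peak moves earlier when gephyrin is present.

1. Pool gephyrin's roughly 1.2 MDa oligomers separately from its trimers. Trimers alone will not carry even SH3-free collybistin through a sizing column.
2. Prepare each pool with and without detergent-solubilized Folch brain lipids. Either higher oligomers or lipids permit assembly, and together they yield the most.
3. Allow assembly for 30 minutes on ice at about 17 µM per component, then centrifuge. Make up the concentration with unlabeled collybistin, since dilution disfavors binding.
4. Compare void fluorescence with that of collybistin alone in matching buffer and micelles, because lipid itself shifts its elution.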